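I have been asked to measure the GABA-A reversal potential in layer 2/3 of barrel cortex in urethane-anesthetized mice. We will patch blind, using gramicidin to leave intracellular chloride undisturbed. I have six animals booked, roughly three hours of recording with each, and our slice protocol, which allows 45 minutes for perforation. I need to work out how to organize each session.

These recordings arise as gramicidin forms pores beneath the seal, lowering series resistance. With 80 μg/mL mixed into 37 °C internal solution just before use, good patches open within about 10 minutes. Those still above 100 MΩ then reportedly never become usable, so our slice allowance would waste 35 minutes per failure.

I'll time from gigaseal, record once resistance settles below 100 MΩ, and change pipettes if it is still higher at 10 minutes. That cutoff rests on limited experience, so I'll plot resistance against time for my early attempts, failures included.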